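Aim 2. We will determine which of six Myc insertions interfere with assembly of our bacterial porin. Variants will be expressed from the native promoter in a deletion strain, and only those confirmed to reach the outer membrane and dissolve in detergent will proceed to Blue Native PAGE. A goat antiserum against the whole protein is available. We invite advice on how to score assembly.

Review. Failed delivery would be most readers' objection, but your entry criteria dispose of it.

My concern is comparing differently packed forms through a reagent that must reach their surfaces. Packing can conceal the very feature being sought. Aggregated prion protein, for instance, can seem to lack its lipid anchor, probably because the lipid is buried. Your complex might similarly conceal whichever epitopes survive insertion, inflating your list of assembly mutants.

Whatever the mechanism, an antiserum can display a mutant's smaller species and miss its full-size complex, and anti-tag antibodies also fail. Please specify duplicate native blots from each extract, probed with antiserum and anti-Myc, plus a transport assay against the deletion strain. Accept a specific full-size band with either probe as evidence of some assembly. Score a defect only where both detect solely smaller forms and transport changes accordingly.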